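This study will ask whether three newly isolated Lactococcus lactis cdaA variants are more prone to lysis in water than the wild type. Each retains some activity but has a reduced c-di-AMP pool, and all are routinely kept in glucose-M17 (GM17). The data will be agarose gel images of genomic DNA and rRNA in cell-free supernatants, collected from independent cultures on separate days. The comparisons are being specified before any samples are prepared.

The primary comparison will use only cells whose final growth took place in glucose-yeast extract broth (GY) without added NaCl. Harvesting from routine GM17, heart infusion or salted broth would bias it toward no difference, since protection acquired during growth can outlast washing. Results will never be pooled across media.

Stocks will be streaked and starters grown in GM17 at 30°C without agitation, salted only where necessary. GY will contain 13.3 g/L yeast extract, 13.3 g/L glucose and 10 mL/L of 0.1 M K2HPO4. It will receive a 1% inoculum and be harvested at approximately OD600 0.5. Each variant will also be grown with 0.05, 0.1, 0.15 and 0.2 M NaCl, solely to assess rescue. Any variant unable to grow in GY will be compared with the wild type at the lowest permissive salt concentration, applied to both.

Samples of 1.5 mL will be pelleted (12,000 × g, 3 minutes). They will be washed in 0.1 M K2HPO4 titrated to pH 6.5 with phosphoric acid and supplemented with 10 mM MgSO4, then in that buffer diluted tenfold, with a 1-minute spin after each. Cells will be resuspended in 100 µL pure water and centrifuged within 1 minute (17,000 × g, 3 minutes). Each lane will receive 20 µL of supernatant.

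A variant will be scored as more fragile if its bands are consistently stronger than those of the wild type on the same gel. Weaker bands after salted growth will count as rescue. Blank lanes for both strains will trigger examination of the washes and a repeat in another medium before any claim of equal stability.

Scoring will be qualitative. Support for the medium choice is narrow, the responsible feature of GY is unknown, and turgor is only the probable explanation. A pilot will therefore compare GY with GM17 for each variant.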